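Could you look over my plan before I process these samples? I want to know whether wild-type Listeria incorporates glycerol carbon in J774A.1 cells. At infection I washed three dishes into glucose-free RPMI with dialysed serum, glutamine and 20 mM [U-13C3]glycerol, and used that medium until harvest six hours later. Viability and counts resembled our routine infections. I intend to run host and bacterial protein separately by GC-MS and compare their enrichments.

Go ahead as planned. Glycerol tracing in these macrophages can give false negatives when glucose remains during labelling, even at 2.5 mM. Your cells were washed and labelled without it, so that concern does not apply.

Correct for natural abundance, then calculate percentage excess as 100 × Σ(i × fᵢ)/n, where fᵢ is the fraction of molecules carrying i labelled carbons out of n. Compare alanine, aspartate and glutamate between the fractions. Clearly higher bacterial values support direct glycerol use under your culture conditions.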